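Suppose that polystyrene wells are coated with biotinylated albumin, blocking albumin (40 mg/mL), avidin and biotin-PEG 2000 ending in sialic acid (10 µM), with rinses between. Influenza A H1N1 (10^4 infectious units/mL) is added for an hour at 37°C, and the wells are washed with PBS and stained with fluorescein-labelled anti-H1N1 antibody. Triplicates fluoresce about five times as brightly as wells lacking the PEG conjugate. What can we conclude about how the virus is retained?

Your control lacks both the sugar and its tether, so it is worth asking whether virions could simply be caught in the PEG. PEG 2000 is roughly 15 nm fully stretched and normally coils to 3 or 4 nm, whereas a virion is about 100 nm across. Trapping would need far longer or crosslinked chains, and short, hydrated PEG usually reduces sticking. Your 10 µM conjugate should saturate the avidin, giving a sugar every 5 to 10 nm or so. That lets several haemagglutinins engage at once, turning weak, millimolar binding into attachment that survives washing.

Neuraminidase is active at 37°C and could remove those sugars within the hour, depending on their linkage. However, that would lower retention rather than create a fivefold increase, and virions can move on to intact sugars nearby.

The small amount of virus matters more. Assuming 100 µL, each well receives 1,000 infectious units, or perhaps 10^4 to 10^5 particles. They diffuse roughly 0.2 mm in an hour, so only about 5 to 10% reach the plastic without mixing. At around a thousand fluoresceins each, that gives roughly 10^6 to 10^7 fluorophores, visible by microscopy but below the 10^8 or more that a plate reader typically needs. A strong whole-well signal would therefore imply much more viral antigen than the titre suggests, or antibody background. The conjugate is unlikely to attract antibody, since it should make positively charged avidin less sticky, but you haven't measured that.

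The likeliest reading is that viral material is retained by multivalent haemagglutinin binding to sialic acid, and entanglement is not a credible alternative. Sugar-free biotin-PEG wells would confirm the specificity and should be dim. Include fully coated wells without virus too, especially if you used a plate reader, before attributing the brightness to captured virions.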